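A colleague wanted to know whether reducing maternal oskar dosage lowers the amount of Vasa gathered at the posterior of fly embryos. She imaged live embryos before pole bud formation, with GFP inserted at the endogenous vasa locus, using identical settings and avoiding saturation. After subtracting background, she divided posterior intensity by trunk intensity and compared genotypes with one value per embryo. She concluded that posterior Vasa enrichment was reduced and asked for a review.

Her analysis suits the question, and she can keep it. Pole-to-trunk ratios become misleading when fluorescence stands in for something else and the probe can accumulate without it. Strongly expressed GFP:Grp1[PH] is such a probe, since it can remain at the poles without Torso signaling, perhaps by binding lipids other than PIP3. That situation calls for membrane-to-cytoplasm measurements in single buds, aligned on mitosis.

Here the GFP is part of Vasa itself, expressed from its own locus. The location of the fluorescent protein is exactly what she wants to know, and no lipid recruitment has to be inferred. A weaker posterior signal relative to the trunk therefore means less Vasa enrichment.

She has also handled the routine requirements by using a common stage and settings, correcting for background, and treating embryos as the replicates. For the write-up, she should describe how the regions were placed, show every embryo's value, and give the difference with a confidence interval. Her conclusion can go forward as worded.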